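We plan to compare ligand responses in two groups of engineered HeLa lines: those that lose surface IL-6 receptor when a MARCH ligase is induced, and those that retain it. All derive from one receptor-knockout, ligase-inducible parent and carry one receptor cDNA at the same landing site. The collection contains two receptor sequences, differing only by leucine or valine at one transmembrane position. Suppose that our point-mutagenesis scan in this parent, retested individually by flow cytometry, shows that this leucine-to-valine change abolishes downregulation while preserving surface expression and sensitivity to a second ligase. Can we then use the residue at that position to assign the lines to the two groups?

We want the residue to stand in for a phenotype, so let's ask how the two could come apart. A sequence difference can simply travel with the real cause, which would worry us in a collection of unrelated lines or divergent receptors. Here, though, the receptors differ at only one position, and we have changed that position deliberately and seen downregulation disappear. The individual flow cytometry retest also deals with the possibility that the hit was noise in the scan.

Could valine only look resistant because the receptor never reaches the surface, leaving nothing to remove? Surface expression is preserved, so we can cross that out. Could it be generally unable to undergo internalization or sorting? It still responds to the second ligase, so that machinery can act on it. That result also tells us the grouping is specific to the ligase we scanned against, which is the one we intend to induce.

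Next we ask whether the result transfers from the scan to the collection. A different cell background could supply different cofactors, endogenous receptor could blur the surface signal, or much higher receptor expression could saturate the ligase. But the scan used the same inducible parent as every line, the endogenous receptor is knocked out, and each line carries one cDNA at the same landing site. An occasional clone could silence its inducible cassette, as in any engineered collection, but nothing here points to that, and it gives us little reason to rephenotype every line.

Finally, the substitution might affect signalling itself. That bears on how we interpret the ligand responses, but it doesn't alter which lines lose their receptor.

So yes, the risk of misclassification is low. We assign the leucine lines to the group that loses surface receptor and the valine lines to the group that retains it, and go ahead with the comparison.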